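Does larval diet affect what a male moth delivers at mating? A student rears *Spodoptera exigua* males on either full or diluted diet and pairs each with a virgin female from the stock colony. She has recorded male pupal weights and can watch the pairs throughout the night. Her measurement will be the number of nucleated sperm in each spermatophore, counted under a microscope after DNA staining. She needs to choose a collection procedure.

1. What would most people try first?

They would let mating finish and dissect the spermatophore from the female.

2. When does that mislead?

It can mislead when assigning proteins or their cleavage to one sex, because secretions mix. Removing the female after five minutes then helps: the male completes his spermatophore externally, where continued cleavage points to his own proteases.

3. Does that concern apply here?

No. She is counting sperm, which a virgin female cannot supply. She should dissect immediately after natural mating, before sperm leave for storage, and count as usual.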